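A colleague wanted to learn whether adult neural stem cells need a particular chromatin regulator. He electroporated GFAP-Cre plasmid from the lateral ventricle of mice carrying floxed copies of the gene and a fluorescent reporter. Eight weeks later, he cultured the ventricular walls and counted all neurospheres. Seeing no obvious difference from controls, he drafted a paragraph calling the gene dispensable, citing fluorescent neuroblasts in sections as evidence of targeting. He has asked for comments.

First check whether any full-sized, passageable spheres carry the reporter, including in Cre-treated controls without the floxed gene. Expect essentially none. Adult ventricular electroporation delivers Cre chiefly to cells in the ependymal layer, and neither the GFAP promoter nor the long wait brings it into the sphere-forming lineage. His spheres most likely grew from cells with the gene intact, so their number says little about its function in stem cells.

The neuroblasts do not rescue the argument. Electroporated cells produce a few of these in the brain, yet in a dish they manage only temporary clusters of 5-10 cells. Such clusters also arise with the gene intact, so he should not call them a knockout phenotype.

He should repeat the deletion using tamoxifen in floxed GFAP-CreERT2 reporter mice, bearing in mind that deeper astrocytes will also recombine. He should then compare labeled sphere formation and passaging with induced controls that retain the gene. If he cares only about its role in culture, he can transfect Cre directly into sphere cells.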